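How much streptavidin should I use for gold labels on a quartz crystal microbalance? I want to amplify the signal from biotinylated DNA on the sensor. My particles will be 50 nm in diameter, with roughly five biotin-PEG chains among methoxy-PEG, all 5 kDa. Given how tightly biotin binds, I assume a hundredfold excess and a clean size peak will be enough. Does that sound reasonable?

For that coating, use 1.7 μM, about a thousandfold excess. A hundredfold leaves these particles barely active despite the high affinity, and a different detector won't fix the label. They attach some ten times more slowly than ones with shorter methoxy-PEG, while giving an equally clean size peak.

Since you haven't made them yet, the better choice is 3 kDa methoxy thiol-PEG with 5 kDa biotin thiol-PEG at 1575:1. Then 170 nM is plenty. Make that version, and qualify it by binding to a biotinylated crystal against a blocked reference.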